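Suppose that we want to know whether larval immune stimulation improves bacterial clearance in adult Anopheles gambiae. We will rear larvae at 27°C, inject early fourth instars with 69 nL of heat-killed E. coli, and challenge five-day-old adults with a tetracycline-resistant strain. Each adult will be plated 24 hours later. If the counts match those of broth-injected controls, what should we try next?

Begin with the interval between treatment and test. A single dose of degradable material is being asked to act about a week later, in a body that has been rebuilt. When a response depends on continued stimulation, it fades once the stimulus is removed, and something that cannot replenish itself may be gone well before the measurement.

Here the dead cells are probably cleared before adulthood. Equal counts could then persuade us that larval exposure has no lasting effect, when our choice of inoculum had removed it.

In this mosquito, heat-killed E. coli gives adults essentially no protection, whereas live E. coli or undegradable beads lower adult loads by roughly 60–80%. Persistence is the likely explanation, although the evidence is narrow. The next experiment should therefore use live, tetracycline-sensitive E. coli, at about 34,000 colony-forming units in 69 nL, confirmed by plating. Counting the adult challenge on tetracycline excludes survivors of the larval dose. Keep untreated, sterile LB and heat-killed groups, and add 1 µm carboxylate-modified microspheres at 0.2% solids in PBS to test a lasting stimulus without infection.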